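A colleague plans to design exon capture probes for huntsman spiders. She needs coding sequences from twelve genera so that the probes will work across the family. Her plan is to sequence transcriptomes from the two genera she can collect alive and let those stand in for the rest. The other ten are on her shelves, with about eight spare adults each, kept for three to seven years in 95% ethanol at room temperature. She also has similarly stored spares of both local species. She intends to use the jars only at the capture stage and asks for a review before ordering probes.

The detail that stands out is spare huntsmen in 95% ethanol. Such spiders can yield sequenceable RNA after years at room temperature. Extracts that pass screening give roughly 90% of conserved arachnid (BUSCO) genes and a few thousand shared single-copy orthologs, although the complete share will be lower if that percentage includes fragments. Designing from two genera could needlessly leave out most of the variation her probes must match.

I would revise the plan as follows.

1. Reserve vouchers, since extraction consumes the animal. Choose a few expendable spiders of a local species across the storage ages, plus a fresh one as a control.
2. Blot each whole spider on filter paper and grind it in a 1.5 ml tube over liquid nitrogen. Extract total RNA with 900 µl of TRIzol and 8 µl of glycogen.
3. Run capillary electrophoresis and record how many extracts are of high quality. Read the entire trace, because a natural break in the 28S rRNA of many arthropods distorts integrity scores.
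4. Synthesize and amplify cDNA from the good extracts, prepare libraries, select 500–700 bp fragments and sequence 250 bp paired ends.
5. Process the reads. One workable route is Trinity or rnaSPAdes assembly, CD-HIT at 90% identity and annotation against published spider data. Remove prey and microbial transcripts so that they do not become probes, then assign orthologs with HaMStR at an E-value below 1e-20, using OrthoDB and OMA groups.
6. Compare complete BUSCOs and ortholog counts with the control at equal read depth.

If preservation is uneven, some genera will take several attempts, so she should keep spares in reserve. Should the stored spiders fail while the control works, she can turn to DNA sequencing or collecting. My recommendation is to hold the probe order, run this comparison and, if the results come close, try the same workflow on the other ten genera.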